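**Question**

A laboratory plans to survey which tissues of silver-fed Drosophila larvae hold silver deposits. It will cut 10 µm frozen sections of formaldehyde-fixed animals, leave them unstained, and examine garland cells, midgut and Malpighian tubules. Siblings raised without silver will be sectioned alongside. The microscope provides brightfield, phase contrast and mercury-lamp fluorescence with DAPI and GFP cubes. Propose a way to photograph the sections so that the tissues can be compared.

**Model answer**

Natural pigments and concretions might be mistaken for deposits, but the siblings raised without silver will reveal those.

The harder issue is that the survey reads location from colour, and the substance sought is one that light can alter. Its appearance then records both how much is there and what illumination it has had. An unexposed site may look bare, while one inspected at length stands out.

In fixed whole garland cells, silver inclusions can be yellowish until a short UV exposure makes them permanently brown, probably by forming metallic silver. Whether sections or other tissues respond alike is not established. If they do, plain brightfield would miss some stores, and casual browsing under fluorescence would favour whichever organ was viewed longest.

The laboratory should therefore test UV as a development step. On spare sections, it should photograph each tissue in brightfield before exposure and after cumulative DAPI-cube exposures of 5, 10, 20 and 40 seconds, doing the same for the siblings. About 10 seconds with a 100 W lamp, which works in whole garland cells, is the starting estimate. Deposits that are already dark may change little.

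If darkening occurs and is specific to fed animals, the laboratory should choose the shortest time after which no tissue darkens further. Every field should then be located in transmitted light, given that same dose whether or not anything is visible, and photographed in brightfield. The objective, attenuation, field diaphragm and camera settings must stay constant, and exposed areas should not overlap.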